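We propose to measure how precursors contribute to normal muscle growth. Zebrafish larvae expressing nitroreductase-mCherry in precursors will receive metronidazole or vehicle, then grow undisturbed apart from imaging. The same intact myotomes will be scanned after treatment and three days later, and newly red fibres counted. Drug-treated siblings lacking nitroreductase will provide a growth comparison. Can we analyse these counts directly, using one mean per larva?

Review. Many readers will worry that metronidazole itself slows growth, but the siblings lacking the enzyme control for that.

I also considered that the scoring label comes from cells being killed. A tag that survives its carrier can enter other cells and falsely imply descent. In repair experiments, existing fibres can redden transiently after ablation, probably by absorbing mCherry from dead precursors, and counting them exaggerates fusion.

However, that labelling depends on fibre injury as well as ablation, and it does not appear in unwounded muscle. Your myotomes remain intact, so newly red fibres can be read in the normal way, as evidence of precursor contribution.

Go ahead with the analysis. Count the fibres that gain label between the two scans, average across myotomes within each animal, and compare treated with vehicle groups, using larvae as the replicates.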